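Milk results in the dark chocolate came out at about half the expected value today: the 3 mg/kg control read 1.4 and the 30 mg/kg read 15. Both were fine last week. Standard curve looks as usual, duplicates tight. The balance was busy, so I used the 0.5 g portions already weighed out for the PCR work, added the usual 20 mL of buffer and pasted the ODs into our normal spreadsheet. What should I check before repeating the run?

Check the sample weight your spreadsheet assumes. If your method normally uses 1 g in 20 mL, the 0.5 g portions made the extracts twice as dilute. Correcting for that gives 2.8 and 30 mg/kg, both on target.

If so, you shouldn't need to repeat the run. Recalculate every 0.5 g portion with an extraction factor of 40 instead of 20, and record the deviation. Your detection and quantification limits also double, so re-extract at 1 g any low or negative samples for which that limit is too high. Adding a required weight cell to the spreadsheet will prevent a recurrence.

If the weight was already accounted for, extract fresh control portions, checking the buffer temperature and any additive your kit specifies for chocolate, since tannins bind milk proteins.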